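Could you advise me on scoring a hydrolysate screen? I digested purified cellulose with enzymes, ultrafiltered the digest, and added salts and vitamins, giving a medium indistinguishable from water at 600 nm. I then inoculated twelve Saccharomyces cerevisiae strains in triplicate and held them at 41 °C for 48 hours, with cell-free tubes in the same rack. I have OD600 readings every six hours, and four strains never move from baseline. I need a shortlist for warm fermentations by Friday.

You can build the shortlist from the readings you have. Hydrolysates cause trouble when they are colored and the cells lighten them, since falling absorbance can then hide rising turbidity. That situation calls for blanking each culture with its own supernatant. Your cellulose digest reads like water, leaving no background for the yeast to remove.

Subtract the cell-free reading at each time, average the triplicates, and rank the strains by their increase since inoculation. Provided the four flat strains stay within replicate variation, list them as showing no detectable growth in 48 hours at 41 °C.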